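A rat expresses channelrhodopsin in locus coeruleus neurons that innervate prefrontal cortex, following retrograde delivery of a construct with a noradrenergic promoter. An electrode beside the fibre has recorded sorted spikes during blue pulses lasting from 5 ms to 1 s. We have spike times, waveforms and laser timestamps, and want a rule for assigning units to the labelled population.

Start with how light produces a spike. A photocurrent I depolarises a passive membrane by IR(1 − exp(−t/τ)), where R is resistance and τ the time constant. A threshold ΔV above rest is reached at

t = −τ ln(1 − ΔV/(IR)).

Taking τ = 36 ms, R = 220 MΩ and ΔV = 10 mV, 200 pA needs 9 ms, but 70 pA needs 38 ms. Both responses are direct. Retrograde labelling gives small currents, hence late, jittery spikes, and insisting on short-pulse locking loses around a third to a half of excited units.

That sacrifice would be justified if labelled cells excited untransduced neighbours, but here they appear to inhibit them. With expression restricted to noradrenergic cells, excitation itself therefore identifies the unit.

For each 1 s pulse, subtract the preceding second's spike count from the count during light. Assign the tag when differences are consistently positive (paired permutation test, p < 0.01) and evoked waveforms match spontaneous ones, whatever the latency.

The inhibition premise comes from young rat slices, and findings elsewhere are mixed. Verify selectivity with dopamine β-hydroxylase staining, and test crucial units by collision from cortex.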